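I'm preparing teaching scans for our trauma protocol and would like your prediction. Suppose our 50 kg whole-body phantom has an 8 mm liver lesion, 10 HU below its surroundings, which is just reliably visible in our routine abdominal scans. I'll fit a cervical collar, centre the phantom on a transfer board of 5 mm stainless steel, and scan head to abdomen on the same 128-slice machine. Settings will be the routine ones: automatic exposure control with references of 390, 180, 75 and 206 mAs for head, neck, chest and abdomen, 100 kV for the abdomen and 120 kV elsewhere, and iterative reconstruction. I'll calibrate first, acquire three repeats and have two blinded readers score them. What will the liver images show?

The liver will probably look noisy and streaked, and I expect your readers to lose reliable sight of the lesion.

The collar hardly matters, but how much does that board absorb? At around 60–80 keV, steel attenuates by roughly 5–10 per cm, so 5 mm transmits only about 1–10% of the photons. That is roughly like adding 13–23 cm of water, and oblique paths are worse. Near-lateral rays miss the plate, but most projections through the liver cross it.

Could exposure control compensate? Restoring those projections would take at least ten times the output, which the tube is unlikely to have available at 100 kV. Iterative reconstruction can smooth the noise but cannot recover the missing information, and beam hardening adds shading that could easily exceed 10 HU. Your lesion was only just visible to begin with, and calibration and repeats won't restore that margin.

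I'd swap the steel for a carbon-fibre or radiolucent plastic board, or slide the phantom off before scanning, which should bring visibility back close to routine.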